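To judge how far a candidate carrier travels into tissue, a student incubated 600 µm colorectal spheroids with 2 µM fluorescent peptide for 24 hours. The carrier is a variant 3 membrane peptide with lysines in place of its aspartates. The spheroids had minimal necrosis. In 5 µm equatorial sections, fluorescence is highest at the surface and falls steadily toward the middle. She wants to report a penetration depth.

Fluorescence in a washed section reflects how much peptide reached each depth and how much stayed. Write this approximately as I(d) = B + C(d) × r(d), where B is background, C is cumulative exposure, and r describes retention at depth d.

Reading intensity as penetration fails when r climbs steeply inward. That can happen with active pH-low insertion peptide variant 3. After a day at 2 µM in large, minimally necrotic spheroids, acid-dependent retention can produce a very bright core beyond a moderate rim and a trough at 50-100 µm.

That behavior requires aspartates that take up protons and allow insertion. This carrier has lysines there, so acidity cannot drive it into membranes. The ordinary reading therefore applies. Taking r as roughly constant makes I(d) − B proportional to exposure.

Subtract background, average in 20 µm depth bins, and calculate F(d) = (I(d) − B)/(I(0) − B). Interpolate the depth where F reaches 0.5 in each spheroid. Report its mean and spread as the half-intensity penetration depth of retained carrier at 24 hours.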